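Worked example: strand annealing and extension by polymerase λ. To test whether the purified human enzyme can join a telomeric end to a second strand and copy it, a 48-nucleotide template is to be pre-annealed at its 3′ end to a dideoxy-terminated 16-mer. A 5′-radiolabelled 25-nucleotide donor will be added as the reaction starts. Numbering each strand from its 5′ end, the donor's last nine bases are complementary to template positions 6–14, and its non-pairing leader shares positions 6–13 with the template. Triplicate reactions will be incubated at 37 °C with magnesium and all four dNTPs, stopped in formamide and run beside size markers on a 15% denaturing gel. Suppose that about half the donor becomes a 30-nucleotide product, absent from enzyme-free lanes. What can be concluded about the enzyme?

Let's draw the intended pairing first. Donor positions 17–25 lie antiparallel to template positions 14–6, putting the donor's 3′ end opposite position 6. Copying positions 5 to 1 adds five nucleotides and gives us 30. The dideoxy 16-mer cannot be extended, and only the donor is labelled, so the band is certainly lengthened donor.

Now let's ask what the supposedly inert leader does. Its positions 6–13 are the same as the template's, so they too are complementary to the donor's end. Position 25 can pair with donor position 6, and so on through 18 with 13. We get an eight-base-pair hairpin with a four-nucleotide loop, a recessed 3′ end and a five-nucleotide 5′ overhang. Filling that in also gives exactly 30 nucleotides.

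Would this compete seriously? The template offers only one more base pair and must be found by diffusion, whereas the hairpin's arms are tethered at a very high effective concentration. Such a stem should be stable at 37 °C in magnesium, and the donor can fold before we even add it. Self-priming is therefore likely to dominate. Our enzyme-free lanes cannot reveal it, because both routes need polymerase. Untemplated addition is a weaker explanation, since we would expect one or two added bases or a ladder, rather than a discrete five.

We can conclude that the preparation extends the donor, but we have not shown that it joins or copies a second strand. The likeliest source of the band is hairpin fill-in, and we should expect it to persist when we run donor and enzyme without template. To test joining, we should redesign the leader so it cannot pair with the 3′ end, and lengthen the template's 5′ overhang by, say, four bases. A 34-nucleotide product appearing only with that template would demonstrate copying of the second strand.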